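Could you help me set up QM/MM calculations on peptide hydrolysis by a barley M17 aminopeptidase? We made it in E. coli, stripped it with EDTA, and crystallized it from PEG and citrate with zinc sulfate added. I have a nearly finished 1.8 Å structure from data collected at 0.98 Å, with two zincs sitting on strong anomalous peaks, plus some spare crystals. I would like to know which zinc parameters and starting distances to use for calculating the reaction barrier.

Establish the element before choosing parameters, because your barrier depends on it. An M17 enzyme can carry manganese from E. coli at both sites despite EDTA and added zinc. The evidence is too sparse to say how commonly, but your data do not exclude it. Both metals give anomalous peaks at 0.98 Å, a lower occupancy or higher B-factor absorbs the electron difference, and restraints hide bonds about 0.1 Å longer. I would proceed as follows.

1. Back-soak a spare crystal in metal-free solution to reduce signal from the mother liquor, and record X-ray fluorescence. Look for manganese at 5.90 keV and zinc at 8.64 keV.

2. Collect at 0.98 and 1.305 Å from that same crystal, keeping Friedel mates apart. This matters most, since crossing the zinc edge at 1.283 Å tests each site individually.

3. Compute two anomalous difference maps using your refined phases and one resolution cutoff. Their noise will differ, so calibrate against any visible sulfur peaks, remembering that sulfur's signal also grows at the longer wavelength.

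4. Divide each site's peak at 1.305 Å by its peak at 0.98 Å. Height roughly follows occupancy times f″, so expect 0.5/2.5 = 0.2 for zinc and 2.1/1.3 ≈ 1.6 for manganese. An intermediate ratio may signal a mixture.

5. Interpret any increase alongside the spectrum, because iron, cobalt, nickel, and copper also increase. If several candidates remain, bracket further edges, such as manganese's at 1.896 Å.

6. Refine with the supported element's scattering factors and distances, about 2.0–2.1 Å for Zn–O or 2.15–2.2 Å for Mn–O. Refine the occupancies separately, since your citrate may deplete either site. Check for flat residual density and B-factors resembling those of the ligands.

Start your calculations from that model. Without beamtime, compare the existing metal and sulfur peaks, obtain elemental analysis of the protein, and call the assignment provisional. Neither route establishes which cofactor the enzyme uses in barley.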